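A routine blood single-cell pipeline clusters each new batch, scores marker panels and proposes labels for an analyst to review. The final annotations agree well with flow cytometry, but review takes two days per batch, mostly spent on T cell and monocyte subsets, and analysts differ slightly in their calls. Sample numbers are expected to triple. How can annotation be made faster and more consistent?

Train a classifier on your reviewed batches, and have analysts review only uncertain calls.

1. Agree on one label hierarchy with written marker criteria, and settle disputed T cell and monocyte calls before training. Merge subsets that analysts cannot reliably separate.

2. Train a custom CellTypist model, or use scANVI if batch effects are strong.

3. Test on held-out batches and donors, checking each subset against consensus labels and flow. Use those results to set confidence thresholds.

4. Accept confident calls automatically, flagging low confidence, mixed clusters and unusual proportions. Keep a quick marker check, since unfamiliar populations can be confidently mislabeled.

Run both workflows for two or three batches, then freeze the model version and revalidate whenever chemistry or sample handling changes.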